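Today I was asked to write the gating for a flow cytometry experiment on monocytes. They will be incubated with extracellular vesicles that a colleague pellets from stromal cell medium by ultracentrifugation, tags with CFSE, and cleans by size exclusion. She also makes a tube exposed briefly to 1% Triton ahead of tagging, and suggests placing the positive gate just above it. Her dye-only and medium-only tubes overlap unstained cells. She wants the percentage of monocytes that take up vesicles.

Changing from a microscope to a cytometer does not change what is in that Triton tube. CFSE will tag protein on surviving vesicles or in aggregates, and the column can deliver either to the cells. The histogram might barely shift, and a gate above it would then erase most of the signal. Her clean controls say nothing about aggregates from stromal cells.

I will gate on dye-only cells. Most importantly, I will ask for particle counts, fluorescence readings, and electron micrographs of both eluates. If membranes persist, we will try more detergent for longer. If fluorescent particles persist without membranes, we will try a density gradient.

We should dose equal volumes from equal inputs and check sensitivity with dilutions. From median intensities, I will compute 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval over independent preparations. The limited evidence I know concerns imaging, so ours needs measuring. If the residual stays high, I can report monocytes carrying labeled material, with vesicle uptake still an open question.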